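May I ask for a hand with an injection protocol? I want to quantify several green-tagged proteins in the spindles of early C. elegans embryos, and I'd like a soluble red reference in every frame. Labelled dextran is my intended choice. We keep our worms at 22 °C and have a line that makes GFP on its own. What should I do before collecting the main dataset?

Plan on replacing the dextran. It enriches in the spindle region of early C. elegans embryos following nuclear envelope breakdown, making anything divided by it look less concentrated than it is.

Use your GFP line to qualify a substitute. Dilute the red tracer in 1× phosphate-buffered saline, inject the gonads, and allow at least three hours at 22 °C. Film a few embryos through breakdown. About two to four minutes afterwards, once GFP's initially nuclear signal has levelled off, calculate spindle over cytoplasm for each colour.

Agreement near one is a pass. A clearly higher tracer would hide enrichment, and a clearly lower one would exaggerate it. If both remain equally high, look into optics or accessible volume.

Test polyethylene glycol first. At least one labelled form doesn't accumulate, though the credit could belong to either polymer or dye, so test your exact product.

If nothing passes, divide corrected spindle intensity by embryo intensity before the nuclei grow, and compare spindle-to-cytoplasm ratios separately with your GFP line.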